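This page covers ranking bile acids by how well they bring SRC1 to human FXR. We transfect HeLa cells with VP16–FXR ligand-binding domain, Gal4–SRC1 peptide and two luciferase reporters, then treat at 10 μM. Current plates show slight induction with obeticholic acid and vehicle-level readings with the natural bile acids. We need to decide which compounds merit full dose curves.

1. Repeat with and without unfused RXRα plasmid, starting near 5 ng per 96-well-plate well and equalizing DNA. Gal4 supplies DNA binding, yet FXR can still need its partner for recruitment.
2. Include vehicle, obeticholic acid and chenodeoxycholic acid. Without RXR, weaker agonists can falsely look inactive, and even potent ones can fail with PGC-1α.
3. Normalize firefly/Renilla to each mix's own vehicle, since baselines may move.
4. Titrate RXR, then rank all compounds at the lowest dose that works reliably. Evidence across cells and constructs is thin, so follow your pilot.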